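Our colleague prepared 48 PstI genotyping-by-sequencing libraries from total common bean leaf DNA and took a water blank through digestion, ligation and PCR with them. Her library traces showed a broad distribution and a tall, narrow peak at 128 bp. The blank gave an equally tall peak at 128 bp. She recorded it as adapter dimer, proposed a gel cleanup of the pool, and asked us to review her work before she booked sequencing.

A hasty review would blame the bean DNA and send her back to repeat 48 sound extractions. Total bean DNA can indeed give a misleading short product in PstI libraries. That product runs near 90 bp and depends on mitochondrial template, apparently because the long Illumina primers anneal partially to it. It calls for organelle depletion with Triton X-100 and two-step PCR with annealing at 72°C.

Her peak, however, is just as strong in the water blank, which received no plant DNA. It therefore comes from the reagents, and its length fits the 125 to 130 bp expected of amplified adapter dimer. Her reading is right.

She should go ahead and pool the libraries, excise about 200 to 500 bp from a gel, and run another trace to confirm that the dimer has gone. She can then quantify the cleaned pool and submit it. For the next batch, titrating the adapters against her DNA input should reduce dimer formation. This peak gives her no reason to change her extraction.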